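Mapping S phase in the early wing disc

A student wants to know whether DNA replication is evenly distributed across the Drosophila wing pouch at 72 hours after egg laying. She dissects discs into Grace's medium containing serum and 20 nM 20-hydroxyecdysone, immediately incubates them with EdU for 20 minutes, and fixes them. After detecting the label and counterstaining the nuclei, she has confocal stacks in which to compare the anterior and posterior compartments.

Any measurement on an explant raises the question of whether the medium has had time to shape the result. Discs this young may slow their growth over many hours in standard low-ecdysone medium, even while appearing intact. Extracellular adenosine is a possible cause, so long cultures are best supplemented with adenosine deaminase at about 8.3 ng/ml.

Here the incubation lasts only 20 minutes. A decline that takes hours has no opportunity to develop, and the label should closely reflect replication at dissection. The ordinary medium is suitable, and the analysis proceeds in the usual way.

First outline the pouch and its compartments, using the same landmarks in every specimen. Count nuclei through the full depth of the stack, because they lie at different heights and overlap in a projection. Apply a consistent EdU threshold, and divide labelled nuclei by total nuclei in each compartment. Finally, compare the anterior and posterior fractions as paired values, with discs from separate larvae as replicates. A consistent difference means that the compartments differ in their share of cells in S phase.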